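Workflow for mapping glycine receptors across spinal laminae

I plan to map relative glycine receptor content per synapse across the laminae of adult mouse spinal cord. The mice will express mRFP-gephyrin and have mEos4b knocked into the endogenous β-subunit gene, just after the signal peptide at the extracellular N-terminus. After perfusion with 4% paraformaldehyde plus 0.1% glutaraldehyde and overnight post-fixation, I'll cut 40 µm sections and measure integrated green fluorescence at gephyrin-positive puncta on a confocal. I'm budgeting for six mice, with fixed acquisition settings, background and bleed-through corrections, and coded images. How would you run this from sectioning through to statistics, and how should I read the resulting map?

A tagged β subunit is made under its own promoter, assembles with α subunits and is captured by gephyrin through its cytoplasmic loop. The tag could disturb this journey, but it sits across the membrane from that anchor, and there is no overexpression. A uniform loss would cancel in a relative map. Distortion would require a lamina-specific defect, which is unlikely.

During perfusion, the anchored receptor is crosslinked within minutes, leaving little time for redistribution. Overnight fixation may dim it, but mEos4b was engineered to tolerate aldehydes. Background from 0.1% glutaraldehyde should be modest and locally subtractable.

Cut vibratome sections at matched segments, keep them dark and mount them identically. Image at a constant shallow depth below saturation, red before green, avoiding 405 nm light, which photoconverts mEos4b. Assign laminae anatomically, segment on gephyrin alone and integrate corrected green intensity, retaining green-negative puncta. Compare per-mouse lamina summaries in a mixed model with mouse as a random effect.

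The map can be read as relative β-containing receptor content per gephyrin-positive synapse, probably lower in the superficial dorsal horn than in deeper and ventral laminae. Report punctum size and the green-positive fraction alongside it, since larger synapses hold more receptors and some puncta are purely GABAergic.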